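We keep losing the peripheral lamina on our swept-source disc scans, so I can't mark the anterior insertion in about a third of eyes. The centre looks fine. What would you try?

With a clear centre, the likeliest cause is shadowing by the rim, vessels and scleral edge. Try adaptive compensation on your existing scans first, using linear intensity exports if available. It recovers weak signal, though not complete shadows.

For new scans, dilate and acquire two or three volumes through different pupil positions, which shifts the shadows off different parts of the insertion. If the whole periphery is just grainy, focus deeper and use 24 radial lines averaged 16 to 32 times. Trial this on five failed eyes. A remaining narrow, near-vertical dark band beside the sclera is occasionally a birefringence artefact. Polarisation-diversity detection can remove that, so check whether your model has it.

Some insertions will stay hidden, especially superiorly and inferiorly. Mark those sectors ungradable rather than extrapolating, report visibility by group, and fall back on central laminar depth or curvature.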